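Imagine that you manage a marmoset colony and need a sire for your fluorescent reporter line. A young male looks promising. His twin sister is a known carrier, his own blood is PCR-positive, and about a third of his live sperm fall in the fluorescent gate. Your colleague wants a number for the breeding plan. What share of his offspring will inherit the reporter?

Possibly none. Marmoset twins swap blood stem cells in the womb, so that PCR band could be his sister's. Even sperm can glow without detectable transgene DNA, although observations are few and the cause is unproven. So you need two more PCRs before you rank him or forecast anything. Test his sperm DNA. Then test skin fibroblasts that you have frozen, thawed and regrown for five days or more to clear out blood-derived cells. Two positives make him a candidate. Two negatives, with working controls, mean you should expect no transmission.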